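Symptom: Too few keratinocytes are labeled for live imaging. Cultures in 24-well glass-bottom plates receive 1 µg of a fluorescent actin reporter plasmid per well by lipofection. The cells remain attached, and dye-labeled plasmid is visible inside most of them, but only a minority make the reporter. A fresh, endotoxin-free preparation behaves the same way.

Remedy: Try much less plasmid. With uptake already good, adding more may only provoke DNA-sensing defenses that curb expression. Set up triplicates at 1, 0.5, 0.25, 0.1 and 0.05 µg. Leave the lipid volume unchanged and omit filler DNA, which can also be sensed. Score labeling, brightness and survival at 24 and 48 hours, then adopt the smallest dose on the plateau.

This advice is extrapolated from PC-3 cells. To see whether your cultures react to DNA, compare IFNL1 transcripts across doses against wells given lipid alone.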